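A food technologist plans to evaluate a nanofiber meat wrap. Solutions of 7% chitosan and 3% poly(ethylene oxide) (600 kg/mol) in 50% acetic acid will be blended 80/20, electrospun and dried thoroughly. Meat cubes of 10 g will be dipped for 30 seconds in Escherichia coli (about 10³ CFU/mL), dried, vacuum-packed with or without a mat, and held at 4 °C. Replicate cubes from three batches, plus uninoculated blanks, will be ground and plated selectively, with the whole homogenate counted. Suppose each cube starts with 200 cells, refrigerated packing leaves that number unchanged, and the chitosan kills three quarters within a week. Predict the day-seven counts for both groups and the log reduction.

Each cube begins with 200 cells. Refrigerated vacuum packing leaves that number unchanged, so the cubes without a mat still carry about 200 on day seven. In the wrapped cubes, killing three quarters leaves 200 × 0.25 = 50.

The mat also contains poly(ethylene oxide), so could that add killing of its own? The blend supplies 5.6 parts chitosan to 0.6 parts poly(ethylene oxide), making it about a tenth of the dry polymer. It is an uncharged, largely inert polymer that lacks the positively charged amino groups through which chitosan damages bacterial membranes. At 600 kg/mol, the small amount dissolving into the meat juice would also exert negligible osmotic stress. It should not noticeably change the count.

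Because the whole homogenate is counted, no dilution factor is needed, and totals of 50 and 200 colonies are readily measurable. Individual cubes will scatter around these values, with sampling variation alone contributing roughly 7 and 14 colonies respectively. The uninoculated blanks should show no E. coli.

The predicted day-seven counts are therefore about 200 CFU per cube without the mat (20 CFU/g) and 50 CFU per cube with it (5 CFU/g). The log reduction is log₁₀(200/50), or about 0.60.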